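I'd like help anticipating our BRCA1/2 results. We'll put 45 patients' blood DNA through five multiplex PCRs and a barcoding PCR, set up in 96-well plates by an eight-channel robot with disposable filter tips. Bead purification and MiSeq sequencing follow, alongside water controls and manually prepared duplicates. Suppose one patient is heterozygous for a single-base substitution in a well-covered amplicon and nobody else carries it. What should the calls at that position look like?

Let's follow the two alleles. They share a well, primers and barcode, and differ by one base, so amplification and bead recovery should affect them almost equally. That cancellation could fail if a second variant sat under a primer on one chromosome, but this is uncommon and nothing here suggests it.

Could the robot put the variant into another patient's reads? Disposable filter tips make substantial carryover unlikely. To mimic a heterozygote at a calling threshold of roughly 20%, our carrier would have to supply about 40% of the other sample's material. Trace transfer or barcode misassignment would more plausibly give well under 1%. The water controls, having no competing template, should be sensitive to widespread contamination.

A swap would move the whole call to someone else. Our manual duplicates bypass the robot, so they would expose its errors in the duplicated samples, although both preparations would share any mislabelling of the original tube. We have no particular reason to expect either problem.

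We should therefore see one heterozygous call with about 50% variant reads, roughly 40 to 60%, and 44 homozygous reference calls with only background variant reads. Manual duplicates should agree, and the water controls should have too few reads to call.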